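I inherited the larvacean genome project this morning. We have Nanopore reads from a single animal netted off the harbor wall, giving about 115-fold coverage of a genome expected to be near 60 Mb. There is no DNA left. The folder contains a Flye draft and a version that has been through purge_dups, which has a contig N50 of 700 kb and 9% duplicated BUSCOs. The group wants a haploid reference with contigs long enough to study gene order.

Reads from two divergent haplotypes fork the assembly graph, so contigs break where alleles part. Further purging won't mend that; I need to change the input. I'll place reads on the unpurged draft with LAST and last-split, discard those belonging to flagged haplotigs (redundant allelic contigs), and give Flye the remainder afresh. Half my depth should suffice. I'll cycle with new cutoffs until no haplotigs turn up, saving each assembly. Then I'll weigh N50 against duplicated BUSCOs, excluding rounds that lose appreciable completeness. The last round gets no special preference.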